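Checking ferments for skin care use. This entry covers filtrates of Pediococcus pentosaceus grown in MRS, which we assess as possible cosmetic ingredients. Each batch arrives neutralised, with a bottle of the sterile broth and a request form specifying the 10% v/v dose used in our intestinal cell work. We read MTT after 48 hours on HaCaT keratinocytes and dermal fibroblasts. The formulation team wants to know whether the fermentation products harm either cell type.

1. Treat the requested dose as a reference only. Broth tolerance can differ tenfold: roughly 3% MRS can halve the MTT signal of BEAS-2B cells in a day, against roughly 30% for H69. Those estimates rest on limited evidence and cannot predict skin cell tolerance.

2. Test sterile, pH-matched broth on both cell types in twofold steps from 4% to 0.0625%, because a sensitive line may need well under 1%. Extend towards 40% if the cells are unaffected. Use the full 48 hours, since tolerance can fall with time.

3. Calculate 100 × (treated − blank)/(untreated − blank). The highest broth dose leaving about 90% viability is that cell type's limit. Neutralised filtrate needs the same limit, because correcting pH leaves the broth ingredients behind.

4. Within the limit, divide filtrate viability by viability in equally diluted broth. At doses where broth dominates, the control is too damaged to give a dependable ratio.

5. Compare keratinocytes with fibroblasts only at doses within both limits. Otherwise, sensitivity to MRS could be reported as harm from the ferment.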